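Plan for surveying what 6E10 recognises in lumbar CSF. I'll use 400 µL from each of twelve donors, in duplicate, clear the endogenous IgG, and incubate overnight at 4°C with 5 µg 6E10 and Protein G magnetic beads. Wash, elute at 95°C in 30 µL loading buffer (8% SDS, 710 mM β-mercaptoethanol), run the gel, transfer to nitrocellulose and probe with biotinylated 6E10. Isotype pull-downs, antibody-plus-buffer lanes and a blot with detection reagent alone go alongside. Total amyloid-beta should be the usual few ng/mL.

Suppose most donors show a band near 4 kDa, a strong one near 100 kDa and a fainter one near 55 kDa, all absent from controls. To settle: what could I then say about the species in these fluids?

6E10 binds near the N-terminus of amyloid-beta, a sequence also present in soluble APP-alpha and other APP fragments. A band therefore gives the denatured size of something carrying that epitope. The clean controls argue against antibody chains, Protein G or nonspecific binding as its source.

Could SDS have built the upper bands from monomer? Each aliquot holds roughly 1–2 ng of amyloid-beta, or about 10 nM in the eluate. SDS-promoted association is mainly a concern at micromolar concentrations and gives mostly small oligomers. Discrete 55 and 100 kDa products are implausible from so little peptide in hot 8% SDS.

I could say that most donors' CSF contains at least three 6E10-reactive species, with the larger two present before sample preparation. The 4 kDa band fits amyloid-beta monomer, including any released from complexes on heating. The strong 100 kDa band is most likely soluble APP-alpha, which is abundant in CSF. I would record the 55 kDa band as a 6E10-reactive species of unassigned identity, since size and one epitope cannot distinguish an APP fragment from a stable amyloid-beta-containing complex.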